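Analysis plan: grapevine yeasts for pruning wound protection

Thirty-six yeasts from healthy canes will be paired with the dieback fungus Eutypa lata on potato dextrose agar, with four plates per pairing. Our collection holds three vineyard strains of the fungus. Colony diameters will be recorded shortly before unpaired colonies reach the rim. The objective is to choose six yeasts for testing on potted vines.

Selection will use survival alongside inhibition, because diameter cannot distinguish dead mycelium from stalled mycelium. After measurement, equal pathogen plugs from all plates, however weakly inhibited, will be transferred to fresh agar. Vitality will be 100 × treated regrowth/control regrowth, excluding the plug, with yeast outgrowth flagged. All three strains will be scored separately, as killing can be strain-specific. A non-antagonistic yeast will establish how much inhibition mere company causes. Priority will go to yeasts that abolish or greatly reduce regrowth in at least one strain and exceed that baseline against the rest.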